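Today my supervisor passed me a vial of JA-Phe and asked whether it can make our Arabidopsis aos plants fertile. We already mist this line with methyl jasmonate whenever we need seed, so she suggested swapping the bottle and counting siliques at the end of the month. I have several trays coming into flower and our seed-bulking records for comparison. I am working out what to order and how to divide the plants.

What would empty siliques tell me? Very little, since misting with JA-Ile, the hormone itself, normally leaves aos sterile too. Our success with methyl jasmonate may depend on an ability to enter closed buds that conjugates lack. Nor would finding JA-Phe in ground flowers show that it had reached the anthers.

So my first order is JA-Ile. I will divide eighteen plants equally among 500 µM JA-Ile, 0.1% Tween-20 alone and, in another room, 440 µM methyl jasmonate, spraying for fourteen consecutive days. The entry problem is only inferred, and this checks whether our formulation works. If JA-Ile disappoints, I will see whether delivery between the sepals does better.

The JA-Phe vial stays shut until JA-Ile gives repeatable seed set. Then both get identical handling, with the other two controls, and I will record responders and siliques per plant, ignoring one-offs. I also need aos gh3.10 jar1 seed, because aos could turn JA-Phe into JA-Ile by way of free jasmonic acid. If neither conjugate ever rescues, my answer must be that we still do not know.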